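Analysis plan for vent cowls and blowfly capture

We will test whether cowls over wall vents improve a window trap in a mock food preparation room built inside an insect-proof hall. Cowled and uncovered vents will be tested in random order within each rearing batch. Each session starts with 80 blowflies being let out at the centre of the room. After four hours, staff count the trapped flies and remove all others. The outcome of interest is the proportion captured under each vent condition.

We will divide each session's trap count by the 80 flies released and compare those proportions directly. A binomial mixed model will include vent condition, with batch and session effects to allow for extra variation. We will report the difference in capture probability and its 95% confidence interval.

A trap's share of the catch can mislead when insects arrive from outdoors through the openings being modified. A barrier may then admit fewer, lower the room count and raise the share while the trap catches no more. In that design, absolute trap and room counts must settle the interpretation. Our flies all start inside in a known number, so the cowls cannot alter the denominator, and no analysis of entry is needed.

A higher proportion with cowls will therefore be reported as increased capture. Flies that leave through a vent remain in the denominator as uncaught. Results for barriers of this kind vary between laboratories, so anyone adopting the cowls should repeat the comparison in their own room.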